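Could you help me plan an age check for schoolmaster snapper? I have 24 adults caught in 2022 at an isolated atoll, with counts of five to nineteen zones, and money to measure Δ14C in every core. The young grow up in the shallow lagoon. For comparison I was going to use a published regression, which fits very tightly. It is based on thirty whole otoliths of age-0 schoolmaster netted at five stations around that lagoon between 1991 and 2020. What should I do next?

Go ahead with the regression you have chosen. I would hesitate if it came from a coral, because a colony can follow a tight line while sitting above local fish, and cores that match it then yield ages that are too young. That situation calls for measuring the gap with known-age otoliths. Your reference already consists of such otoliths, from your species in its own nursery, and it covers your expected birth years of 2003 to 2017. You need neither a correction nor a new series.

Here is the order I would work in.

1. Take the published line and its 95% prediction intervals. If the intervals are missing, calculate them from the tabulated values, with each juvenile dated to the middle of its growth period.
2. Mill a channel around each adult core, clean it, and lift the core out for analysis. Note how many months of growth it represents.
3. Give each core a date by subtracting the zone count from 2022, then adding the spawning time as a fraction of the year and half the period sampled. For instance, ten zones, midyear spawning and a six-month core would give 2022 − 10 + 0.5 + 0.25 = 2012.75.
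4. Plot the measured values at those dates. Look at whether they lie inside the intervals and scatter evenly about the line.
5. Square each core's departure from the line and add them up. Do this six more times, making all the fish one, two and three years older, then one, two and three years younger.
6. Report all seven sums. If your original ages give the lowest, they are supported. If making the fish older wins, you have been undercounting, and if making them younger wins, you have been overcounting.

Should an adjacent shift do almost as well as the best, say that the data cannot settle a single year's difference. Keep your conclusion to the range of ages you tested.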